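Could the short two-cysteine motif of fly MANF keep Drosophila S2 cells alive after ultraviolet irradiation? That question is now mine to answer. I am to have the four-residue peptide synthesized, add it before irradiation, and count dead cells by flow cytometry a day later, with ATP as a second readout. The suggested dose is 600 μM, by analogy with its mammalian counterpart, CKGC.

I should pin down what that analogy rests on. CKGC protects one human T-cell line, and perhaps others, from Fas-triggered apoptosis when it is N-acetylated, C-amidated and pretreated with dithiothreitol (DTT). With free ends, which is what suppliers normally make unless told otherwise, it has been described as severely damaging. Copying the dose without the form could therefore add a second injury to my irradiation.

That gives me grounds to check the fly peptide, though it doesn't tell me how S2 cells will respond. I'll request both caps, along with a capped control that has serines for the cysteines, and read the certificates on arrival.

My first plate gets no ultraviolet. It will hold 10–600 μM peptide, prepared as for the main run, in my usual medium and at my usual density for one day. Vehicle wells will match its pH and any DTT, and I'll take both readouts. Any uncapped stock someone lends me must pass this test too, or be replaced with fresh capped material. I'll irradiate only at peptide doses that leave around 90% or more of vehicle viability.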